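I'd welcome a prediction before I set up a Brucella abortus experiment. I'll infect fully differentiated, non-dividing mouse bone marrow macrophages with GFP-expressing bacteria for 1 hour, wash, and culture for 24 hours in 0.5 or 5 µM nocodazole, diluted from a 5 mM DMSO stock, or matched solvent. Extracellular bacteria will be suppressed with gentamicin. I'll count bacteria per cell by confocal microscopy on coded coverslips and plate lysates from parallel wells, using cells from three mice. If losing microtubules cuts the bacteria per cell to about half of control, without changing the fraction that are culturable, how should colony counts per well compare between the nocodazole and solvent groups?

I start from colonies per well being the number of macrophages, times mean bacteria per cell, times the culturable fraction. The second term halves and the third is fixed, so I need to ask whether the first changes.

Could a day of nocodazole kill or detach macrophages? Microscopy counts only the cells that remain, whereas plating also registers their loss, and gentamicin would kill released bacteria. But nocodazole kills mainly through mitotic arrest, and these cells aren't dividing. In a line doubling daily, the controls could gain twofold while treated cells stalled, but here neither group expands. I'd expect shape changes and, as a rough estimate, no more than 10 to 20% extra loss. That moves the ratio from 0.5 to between 0.40 and 0.45, while reaching a quarter would take losing half the cells. The solvent is at most 0.1% DMSO, which is well tolerated and matched.

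Could the drug run out? Half a millilitre at 0.5 µM holds 250 pmol. Roughly 200,000 cells, each of 1 to 2 pL with about 20 µM tubulin, hold only 4 to 8 pmol of target, so the drug is in large excess. The lower dose may depolymerise microtubules less completely, but not through depletion. Since it is added after the hour of uptake, both groups also start with the same load.

I therefore expect nocodazole wells to give about half the colonies of solvent wells, a drop of roughly 0.3 log, at whichever dose halves the bacteria per cell. That assumes the microscopy mean includes uninfected cells, or that the infected fraction is similar. Counting nuclei per field on the existing coverslips would confirm comparable cell numbers.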